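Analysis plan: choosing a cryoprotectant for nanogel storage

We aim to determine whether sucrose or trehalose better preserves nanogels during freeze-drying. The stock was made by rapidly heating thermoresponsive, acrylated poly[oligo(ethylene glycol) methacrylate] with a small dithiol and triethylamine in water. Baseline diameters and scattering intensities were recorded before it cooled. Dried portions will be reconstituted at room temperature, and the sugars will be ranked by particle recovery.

Ranking requires crosslinked starting material, which hot baselines cannot establish. Aggregates prepared in water may dissolve on cooling alone, mimicking freeze-drying damage.

We will therefore remake the stock by co-precipitation. Polymer at 0.5 mg/mL, 0.5 mole of dithiol per mole of acrylate and catalytic triethylamine will be mixed in tetrahydrofuran, then immediately dripped into three volumes of stirred, deionized water at 70 °C. Heating will continue for two hours in a vented flask under a fume hood. Only batches that persist below the cloud point will receive sugar, and their cooled readings will become the baseline.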